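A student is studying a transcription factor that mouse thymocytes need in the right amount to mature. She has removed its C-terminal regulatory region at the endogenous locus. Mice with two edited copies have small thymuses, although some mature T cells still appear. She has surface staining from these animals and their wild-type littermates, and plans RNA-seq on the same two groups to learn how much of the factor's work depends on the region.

**Question 1. Why might her comparison mislead, even with such a visible defect?**

Her groups have equal gene copy numbers, but may have unequal amounts of protein. If the region helps the factor repress its own gene, removing it can raise the protein two- to threefold. The surplus of weakened protein then does some of the missing work. The surviving T cells might owe their existence to that surplus, so the region could matter more than it appears to.

**Question 2. What should she breed and measure before sequencing?**

She should obtain a null allele immediately. Crossing deletion carriers (Δ/+) with null carriers (+/−) gives Δ/−, +/−, Δ/+ and +/+, each at one quarter. She should also intercross Δ/+ for Δ/Δ and produce a complete-loss reference, conditionally if nulls die.

Next she should run intracellular flow cytometry on stage-matched thymocytes, using an antibody against a retained region. Geometric mean fluorescence gives R = (mutant − null)/(wild type − null). Whichever of Δ/− and Δ/Δ has R nearest one becomes her main comparison with +/+, for both flow and RNA-seq. This will usually be Δ/− if homozygotes reach about twofold or more. With a slight excess, one copy may undershoot, so she should also compare Δ/− with +/−. Unchanged protein means homozygotes suffice. She must measure, because the evidence comes from one factor, whose loss of self-repression was only inferred. Raised mRNA alongside raised protein would suggest feedback.

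**Question 3. How should she interpret the outcome?**

She should phenotype both mutants. Less protein and a worse defect in Δ/−, with +/− nearly normal, supports compensation, although some readouts may not change. If Δ/− still overexpresses, it too may understate the defect.

Before quoting a fraction of the null effect, she should sort severely affected cells using markers the factor does not regulate and compare global expression or chromatin profiles. Nulls that arrest earlier inflate the denominator. Genes altered only in nulls belong in a separate list, since they could reflect either stage or retained function.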